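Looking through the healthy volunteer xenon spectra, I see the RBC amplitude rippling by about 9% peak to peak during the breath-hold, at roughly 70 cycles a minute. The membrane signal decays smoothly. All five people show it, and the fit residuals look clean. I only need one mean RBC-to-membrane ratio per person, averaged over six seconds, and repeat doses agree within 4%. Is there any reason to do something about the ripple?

No, you can leave it alone. A ripple of that size at heart rate, confined to the RBC peak, is the normal cardiogenic oscillation, which reflects capillary blood volume changing with each beat. The smooth membrane decay and clean residuals give you no reason to suspect motion or a fitting problem.

Your averaging already takes care of it. Six seconds covers about seven heartbeats, and for a roughly sinusoidal swing of 4.5% either side of the mean, a leftover partial cycle shifts the average by only about 0.2%. That is far below the 4% agreement between doses, so gating, filtering or trimming to whole beats would gain you nothing useful.

For the mean ratio, just treat everyone the same way:

- Start the window at the same point in the breath-hold, after the initial transient. The first spectra include signal from xenon that has accumulated in downstream blood, which inflates the ratio.
- Use one averaging method. I would divide the mean RBC amplitude by the mean membrane amplitude, because that is less sensitive to noisy late spectra. If you already average individual ratios and have good signal, that is fine too.
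- Keep the flip angle, TR, excitation frequency and lung inflation consistent, since these can move the ratio much more than the ripple does.

Save the individual FIDs, because oscillation amplitude is itself studied as a marker of pulmonary vascular disease and these could be useful healthy comparisons later. In your methods, it is enough to say that the ratio was averaged over six seconds, spanning approximately seven cardiac cycles.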